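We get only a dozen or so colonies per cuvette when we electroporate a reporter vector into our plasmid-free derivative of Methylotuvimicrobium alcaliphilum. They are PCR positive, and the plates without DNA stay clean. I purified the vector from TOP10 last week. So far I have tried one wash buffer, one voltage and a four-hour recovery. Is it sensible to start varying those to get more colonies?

Blaming the DNA source would cost you a needless round of preparations. That problem arises when plasmid for this species comes from E. coli lacking Dcm, or both Dam and Dcm, and your TOP10 supplies both methylases. Your recipient also has no native plasmid to hinder an IncP vector.

Go ahead with your plan. Using the same preparation throughout, compare buffers, voltages and recovery periods, including overnight without antibiotic. Keep your controls, run each condition about three times, and choose by colonies / (micrograms of DNA × fraction plated).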